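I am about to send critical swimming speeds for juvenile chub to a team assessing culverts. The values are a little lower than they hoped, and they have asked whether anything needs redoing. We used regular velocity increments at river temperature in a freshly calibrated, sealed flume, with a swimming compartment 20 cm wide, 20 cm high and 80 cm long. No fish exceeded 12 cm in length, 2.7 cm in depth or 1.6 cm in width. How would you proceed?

Fish tire at lower flume speeds when their bodies obstruct a sizeable part of the flow. With nearly 10% obstructed, the shortfall can approach a quarter, and neither space for the tail nor the routine correction removes it. That is why it is prudent to stay under 5%, and around 2% for passage work.

Your compartment, however, has an area of 400 cm². The largest chub covers at most π × 2.7 × 1.6 / 4 = 3.4 cm², which is less than 1%. Compartments shorter than four body lengths can also lower speeds, but yours offers more than six. The flume's size gives you no reason to repeat anything or to revise the values upward.

Send the results as measured. If the team expects the conventional solid-blocking correction, you can apply it, but it amounts to only about 0.2%. Include the individual speeds and their spread, so that the assessment can allow for weaker fish. State the body sizes, water temperature, compartment dimensions, step size and duration, and your definition of fatigue. The culvert assessment can then go ahead on these figures.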